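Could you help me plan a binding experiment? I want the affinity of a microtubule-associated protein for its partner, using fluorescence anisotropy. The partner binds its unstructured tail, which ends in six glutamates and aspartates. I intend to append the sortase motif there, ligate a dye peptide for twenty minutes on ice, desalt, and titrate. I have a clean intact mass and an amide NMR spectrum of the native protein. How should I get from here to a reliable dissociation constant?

The usual approach is to fuse the motif straight onto a flexible tail and incubate briefly, but accessibility does not guarantee a good substrate. An acidic cluster like yours just before the motif can make ligation slow and incomplete. Desalting leaves unlabeled protein in the sample, where it competes for the partner and can distort the fitted affinity.

1. Redesign the junction first, since this matters most. Put one glycine between the acidic residues and the motif, and retain the customary glycine after the motif. A ten-residue glycine-serine spacer can shorten the reaction to around half an hour, but adds more foreign sequence beside your binding site. Reserve it for a protein that degrades quickly.

2. Abandon the short incubation on ice. Run a small reaction at room temperature and sample it every 30 minutes for four hours. With one glycine, expect to need hours.

3. Use the dye peptide at the concentration you can afford at full scale. My time estimates assume heptamutant sortase and a 200-fold excess of triglycine, so your reaction may be slower or less complete.

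4. Deconvolute each intact mass spectrum and calculate conversion from peak areas as product / (product + substrate + hydrolyzed protein). Count adducts, such as acetonitrile at +41 Da, with their parent species. Stop the preparative reaction at the time when product levels off, then remove enzyme and free dye.

5. Overlay the product's amide spectrum with the native one, and check that native protein competes for the partner as expected. Similar spectra alone do not establish unchanged binding.

6. Perform the titration, accounting for any remaining unlabeled protein in the fit.

The evidence for this junction effect is narrow, and charge has not been proved to cause it, so let your own time course set the schedule.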